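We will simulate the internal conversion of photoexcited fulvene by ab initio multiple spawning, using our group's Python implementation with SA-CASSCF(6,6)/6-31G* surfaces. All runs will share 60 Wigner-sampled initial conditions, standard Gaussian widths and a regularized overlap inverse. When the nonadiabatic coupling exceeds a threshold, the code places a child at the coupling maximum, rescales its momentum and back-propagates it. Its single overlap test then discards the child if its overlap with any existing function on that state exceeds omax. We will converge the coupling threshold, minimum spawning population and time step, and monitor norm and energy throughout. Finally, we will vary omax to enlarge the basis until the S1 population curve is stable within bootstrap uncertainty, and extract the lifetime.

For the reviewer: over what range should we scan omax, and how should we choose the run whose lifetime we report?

Because a child is discarded when its overlap exceeds omax, raising omax admits more functions, and the added ones increasingly resemble those already present. The scan therefore moves from a risk of missing transfer to a risk of linear dependence. Shared initial conditions remove sampling differences between runs, and the separate threshold and time step checks address missed coupling regions.

Overlap rejection is most innocuous when a packet crosses once and its children move away onto an empty surface. Fulvene can reach a sloped intersection within roughly ten femtoseconds, reflect and cross again. Children spawned back onto S1 may then lie near functions already there, so a low cutoff could suppress the return of population and shorten the apparent lifetime. Norm and energy could remain well conserved throughout, since an incomplete basis can conserve both.

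A flat curve could also mislead. In thirty vibrational dimensions, modest displacements multiply into very small overlaps, so neighbouring cutoffs may accept exactly the same children. Near one, the opposite problem arises, as the regularized inverse may remove the nearly redundant directions just added. In either case the population would appear stable because the usable basis had barely changed. Moreover, a pairwise test at spawning cannot prevent several functions from becoming jointly dependent later.

Finally, the bootstrap band for each curve largely reflects variation among the sixty initial conditions. It could conceal a systematic shift that a paired comparison would readily detect.

I recommend scanning omax at 0.3, 0.5, 0.6, 0.7, 0.8 and 0.9, and reporting the largest numerically stable basis whose population curve agrees with the two preceding settings, including through the recrossing. Judge agreement by bootstrapping paired differences against a tolerance fixed beforehand. Also record the number of overlap eigenvalues retained after regularization, so that you can show whether the usable basis grew or the cutoff simply stopped mattering. Define the lifetime identically in every run, preferably as the first time the population falls to 1/e, since the decay is likely to be stepped. I expect a plateau around 0.6 to 0.8, with only moderate confidence. If none appears before instability, report the lifetime as unconverged.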